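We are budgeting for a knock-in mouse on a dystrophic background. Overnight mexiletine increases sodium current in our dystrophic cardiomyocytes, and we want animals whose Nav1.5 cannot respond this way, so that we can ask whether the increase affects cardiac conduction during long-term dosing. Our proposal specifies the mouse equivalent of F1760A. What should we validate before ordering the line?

Validate the allele itself, because the proposed mouse would probably retain the response you want to remove. F1760A weakens mexiletine's immediate block while sparing its chaperone-like enhancement. The substitution that removes enhancement in human Nav1.5 is Y1767A, making its mouse counterpart your leading candidate.

Map both positions onto mouse Nav1.5 and express each mutant alongside wild type in cultured cells. Treat half of each transfection with 100 µM mexiletine and half with vehicle for 24 hours. Following washout, record near −140 mV holding potential in about 15 mM sodium, with full availability confirmed. Proceed if the treated-to-vehicle current density ratio exceeds one for wild type and approaches one for the tyrosine mutant, backed by an interaction test that accounts for transfection.

Measure baseline density, gating and acute block too, since changes in any of them could affect conduction. Evidence from cultured cells is limited and cannot guarantee the animal's phenotype. Once the line exists, confirm it against dystrophic littermates, because healthy adult myocytes may show no enhancement to lose.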